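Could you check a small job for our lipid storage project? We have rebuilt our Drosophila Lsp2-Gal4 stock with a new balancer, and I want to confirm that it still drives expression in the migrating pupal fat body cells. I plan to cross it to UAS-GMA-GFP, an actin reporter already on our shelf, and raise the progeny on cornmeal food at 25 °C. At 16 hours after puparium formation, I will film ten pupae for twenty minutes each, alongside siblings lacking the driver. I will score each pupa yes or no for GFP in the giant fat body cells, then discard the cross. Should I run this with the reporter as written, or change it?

The answer we need is only whether the rebuilt stock still turns on a UAS reporter in these cells. GMA is GFP joined to the actin-binding region of moesin, so it should outline the cortex of cells this large clearly. Lipid droplets will displace some cytoplasm without hiding that outline. An actin-binding probe could conceivably alter motility, but GMA is generally well tolerated, and even a slowed cell would still score as green.

The strongest way for a yes to mislead us would be if the GFP were left over from earlier expression. Lsp2 is strongly active in the third instar, and both Gal4 and GFP can persist, so fluorescence at 16 hours does not prove fresh transcription. However, these pupal cells are the same larval fat body cells after dissociation, and that carryover is part of how the driver normally labels them. It would matter for timing a knockdown, but it does not weaken a check that the stock behaves as before.

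Could we be looking at something else? Fat body autofluorescence and leaky reporter expression should both appear in the siblings lacking the driver. Haemocytes can take up fluorescent debris, but they are much smaller than the giant, droplet-filled cells we are scoring. By 16 hours at 25 °C, head eversion is over and the dissociated cells are accessible to imaging, with twenty minutes giving ample opportunity to recognise them.

If the driver parent is balanced, some progeny will lack Gal4, which the sibling comparison already anticipates. Ten pupae are plenty for an essentially all-or-none signal, and because the cross is discarded, the reporter cannot affect later lipid measurements.

Run it as written with UAS-GMA-GFP. I am confident that clear GFP in the giant cells, absent from the siblings without the driver, will confirm that the rebuilt stock still labels the pupal fat body.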